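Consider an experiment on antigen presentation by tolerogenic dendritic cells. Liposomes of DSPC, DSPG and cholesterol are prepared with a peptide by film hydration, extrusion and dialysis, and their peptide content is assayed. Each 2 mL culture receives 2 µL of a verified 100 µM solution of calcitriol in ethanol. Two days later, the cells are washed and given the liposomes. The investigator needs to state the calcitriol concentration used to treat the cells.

Ordinary dilution arithmetic applies: 100 µM × 2 µL / 2,000 µL gives 100 nM. Input amounts become misleading when calcitriol is dried into a film of DSPC and cholesterol, since only about 2% remains after extrusion and dialysis, with either surface charge, compared with about 60% when DOPC replaces DSPC. In this experiment, however, the calcitriol goes straight from ethanol into the medium and never passes through the liposome preparation. The investigator should report 100 nM, apply no retention factor and include the customary 0.1% ethanol control.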